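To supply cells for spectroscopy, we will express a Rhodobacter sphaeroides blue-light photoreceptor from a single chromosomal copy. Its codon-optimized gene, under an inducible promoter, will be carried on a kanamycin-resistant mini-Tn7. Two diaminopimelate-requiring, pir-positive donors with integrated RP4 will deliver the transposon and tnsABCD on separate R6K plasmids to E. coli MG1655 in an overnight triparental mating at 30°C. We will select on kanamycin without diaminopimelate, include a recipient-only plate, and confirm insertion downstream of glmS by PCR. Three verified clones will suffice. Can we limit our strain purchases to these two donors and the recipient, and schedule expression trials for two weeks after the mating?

I start with whether the mating can deliver enough clones. A recipient must receive both plasmids and then undergo transposition, but an overnight spot holds around a billion cells. Even a pessimistic overall frequency of one in ten million gives about a hundred insertions, and only three are needed. MG1655 has active EcoKI restriction, which could lower the yield if the incoming DNA is unmodified, but the usual donors of this kind are K-12 derivatives that generally methylate those sites.

Is another strain needed for any step? Integrated RP4 supplies transfer functions in both donors, so mobilizable plasmids need no separate conjugation helper. Both donors supply Pir and can propagate the R6K plasmids. MG1655 lacks Pir, so neither plasmid should persist, while transient tnsABCD expression is enough for insertion at its intact site downstream of glmS. The mating surface needs diaminopimelate as usual, and omitting it afterwards removes the donors even if they are kanamycin resistant. The recipient plate and junction PCR address spontaneous resistance and misplaced inserts.

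Then I consider the cargo. A few kilobases is easy for Tn7, and inducible expression from one copy should impose little burden during selection. Most Rhodobacter sphaeroides blue-light receptors use flavins that E. coli already makes. A single copy may give a modest spectroscopic signal, but that is what the expression trials will measure. I am assuming the promoter is read by the host polymerase, since nothing suggests a T7 system.

Mating takes one day, selection one or two, and restreaking with PCR another three or four. That is about a week, leaving nearly enough time to repeat everything. I am confident that the two donors and MG1655 will suffice, and I would go ahead with expression trials scheduled for two weeks after the mating.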